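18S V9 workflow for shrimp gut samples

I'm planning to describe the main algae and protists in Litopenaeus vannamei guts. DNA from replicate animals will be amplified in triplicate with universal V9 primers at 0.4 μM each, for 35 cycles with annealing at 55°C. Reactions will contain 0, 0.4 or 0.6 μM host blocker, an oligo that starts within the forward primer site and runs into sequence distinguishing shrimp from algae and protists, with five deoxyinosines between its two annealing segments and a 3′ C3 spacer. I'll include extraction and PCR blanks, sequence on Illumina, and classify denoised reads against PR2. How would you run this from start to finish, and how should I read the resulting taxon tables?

Target DNA can first be lost through digestion or incomplete lysis. The short V9 amplicon tolerates fragmentation well, and prompt freezing followed by bead beating recovers most tough-walled cells.

During PCR, the blocker's shared sequence could bind algal and protist templates. To hide a main taxon, it would have to outcompete the primer cycle after cycle. However, the inosine bridge makes stable binding depend on both segments, and the discriminating segment mismatches the targets. Broad suppression is therefore unlikely, and the C3 spacer prevents extension. The unblocked reactions provide a check, since ratios among abundant non-host taxa should stay similar.

The workflow can run as planned. Dissect guts cleanly, freeze, bead-beat and extract alongside blanks. Amplify at all three blocker levels, pool triplicates, clean up with conditions retaining short products, index and sequence. Trim primers, denoise, remove chimeras and classify against PR2. Record the host fraction, remove host, prokaryotic and blank-associated reads, and recalculate proportions. Expect fewer shrimp reads and better algal and protist coverage with blocker, and choose the lowest concentration giving adequate coverage. Read the tables as the main taxa present, usually at genus level or above, with proportions reflecting rRNA gene copies rather than cell numbers or biomass.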